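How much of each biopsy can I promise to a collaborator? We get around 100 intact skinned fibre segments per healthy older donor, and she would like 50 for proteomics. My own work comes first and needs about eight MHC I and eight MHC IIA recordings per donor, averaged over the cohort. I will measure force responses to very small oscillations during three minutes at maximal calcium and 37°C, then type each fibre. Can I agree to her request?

Yes, you should have enough. You might be tempted to keep everything because IIA fibres are said to deteriorate when warm. That weakness seems to depend on how they are held and moved, and in a nearly isometric protocol they can last about as well as slow fibres.

Use the precautions as a package. Fix the ends with glutaraldehyde and attach fresh clips there. Activate maximally once at 15°C, relax, and only then warm up. Keep oscillations at 0.05% of length, with ATP regeneration and dithiothreitol in the baths. Expect about 5% of either type to be rejected for poor fits or tension losses above 10%.

Your reserve is the target divided by both the pass rate and the rarer type's frequency. Assuming 35% MHC I and a pessimistic 12% rejection rate, that is 8/(0.88 × 0.35), or 26 segments on average. Keeping 50 leaves room for breakages and uneven type proportions.

These rates are not established across laboratories, so confirm them with your first donors. Do not assume they apply to IIX fibres or diseased muscle.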